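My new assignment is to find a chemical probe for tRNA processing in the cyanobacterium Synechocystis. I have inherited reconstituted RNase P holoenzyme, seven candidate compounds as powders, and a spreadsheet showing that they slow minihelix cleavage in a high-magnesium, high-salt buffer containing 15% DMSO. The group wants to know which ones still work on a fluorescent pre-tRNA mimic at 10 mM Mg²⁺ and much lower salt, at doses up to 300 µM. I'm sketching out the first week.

The natural first move would be to copy the old recipe, 15% DMSO included, and express everything relative to vehicle. But that level was only shown to work with the old substrate and buffer. With a more native substrate and fewer ions, bacterial RNase P can go from tolerating about 30% to about 2%. I should expect a badly slowed reaction, and calling the vehicle wells 100% would hide it from me.

I don't know whether those limits hold for this organism, so Monday goes to finding out. I'll run the mimic in its own buffer with 0, 0.5, 1, 2, 5, 10 and 15% DMSO, and see where the initial rate drops below the solvent-free one.

Only then will I weigh out powders. Percent solvent is 100 × dose / stock, so reaching 300 µM takes a 15 mM stock at 2%, or 30 mM at 1%. If the compounds dissolve well enough to fit under my limit, DMSO stays. If they don't, I'll try PEG 200 at up to 10% final, with its own solubility check and titration.

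After that, I'll find the linear window, run curves with no-solvent wells on every plate, and check the promising candidates on a denaturing gel.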